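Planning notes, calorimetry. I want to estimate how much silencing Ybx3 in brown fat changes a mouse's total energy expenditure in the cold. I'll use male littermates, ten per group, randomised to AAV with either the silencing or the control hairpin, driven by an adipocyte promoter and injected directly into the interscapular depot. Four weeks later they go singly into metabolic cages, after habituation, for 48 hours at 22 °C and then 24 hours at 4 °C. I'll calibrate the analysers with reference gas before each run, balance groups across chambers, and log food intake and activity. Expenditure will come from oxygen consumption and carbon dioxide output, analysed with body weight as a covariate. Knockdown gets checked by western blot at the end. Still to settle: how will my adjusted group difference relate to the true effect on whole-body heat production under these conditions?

Indirect calorimetry works because nearly all of a mouse's energy comes from oxidising fuel. Each litre of oxygen yields about 4.7 to 5.0 kcal, and carbon dioxide output tells me where in that range the fuel mix lies. Anaerobic contributions are negligible over many hours, and a caged mouse does almost no external work, so the calculated expenditure is essentially heat production, summed over every tissue.

At 4 °C, mice coming from 22 °C will shiver, and the silenced group may shiver more if its brown fat is impaired. Would that distort the estimate? It would if I were after brown fat heat specifically, but my target is the whole-body total. Shivering muscle burns fuel aerobically, and the analysers count its oxygen just as they count that of brown fat. If muscle makes up a shortfall completely, the true effect on total heat production is zero, and I should measure about zero. If it makes up only part, I should measure the remaining deficit.

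Randomised littermates and the control hairpin cover background, surgery and vector exposure. Calibration and chamber balancing keep instrument error from lining up with treatment. Using weight as a covariate gives the difference between mice of equal weight, which is practically the overall effect if the groups weigh about the same.

For precision, suppose as a rough guess that the residual standard deviation is 6% of mean expenditure. Ten mice per group then gives a standard error of about 2.7% on the difference, and a 95% interval of roughly ±6%.

So the adjusted difference should match the true effect on whole-body heat production, for the knockdown achieved, within sampling error and with no appreciable bias in either direction. I'll keep the design and report the 4 °C difference in kcal per hour with its confidence interval, alongside the 22 °C value.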